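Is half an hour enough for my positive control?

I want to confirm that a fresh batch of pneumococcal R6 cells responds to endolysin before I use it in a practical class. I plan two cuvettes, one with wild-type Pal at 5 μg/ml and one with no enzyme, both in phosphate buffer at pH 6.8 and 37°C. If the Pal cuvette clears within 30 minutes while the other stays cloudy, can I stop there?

Turbidity falls as the enzyme cuts cell walls and the cells burst, and it also drifts down in untreated cells. A short recording misleads when that bursting is delayed. Pal mutants lacking non-catalytic cysteines, for example, do little for an hour or more without reductant and then lyse rapidly, so they need about three hours.

Your only enzyme is wild-type Pal, which has no detectable lag on R6 under those conditions. Once it has fallen well below the enzyme-free cuvette, you have your answer. Go ahead with the half-hour run.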